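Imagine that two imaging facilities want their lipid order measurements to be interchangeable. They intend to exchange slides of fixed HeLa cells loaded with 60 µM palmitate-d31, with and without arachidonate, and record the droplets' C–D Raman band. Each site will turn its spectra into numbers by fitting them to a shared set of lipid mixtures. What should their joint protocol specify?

Many of you will suggest the labeled palmitic acid, diluted with oleic acid. Those spectra do vary with the proportions, which is reassuring until you lay a palmitate-loaded droplet over them. Its narrow, low-wavenumber band matches none of them. Our two facilities could agree perfectly while both fitting the wrong shape.

So give them phospholipids. Unlabeled DOPC mixed with DPPC-d62, at ratios from zero to eight, spans almost everything these cells do, and palmitate-loaded droplets sit close to pure DPPC-d62.

Each site first overlays droplets from both treatments on a few dried mixtures, at its own working temperature. If the shapes agree, it makes spots at every half unit of ratio and measures about ten places on each. It normalizes from 2000 to 2300 wavenumbers, interpolates, and fits each cell spectrum as reference plus background plus a straight baseline. Remember, the resulting ratio describes order and does not tell you what a droplet contains.

The protocol should therefore specify one shared DOPC/DPPC-d62 series, with both sites reporting anything past its ends as out of range.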